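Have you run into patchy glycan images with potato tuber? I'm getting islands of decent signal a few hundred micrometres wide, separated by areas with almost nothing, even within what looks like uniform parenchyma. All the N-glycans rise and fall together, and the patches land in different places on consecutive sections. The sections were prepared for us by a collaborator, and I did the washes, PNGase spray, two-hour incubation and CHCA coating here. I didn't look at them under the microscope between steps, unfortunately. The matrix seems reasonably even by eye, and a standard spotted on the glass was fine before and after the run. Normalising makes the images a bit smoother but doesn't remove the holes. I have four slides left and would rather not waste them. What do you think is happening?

My best bet is that parts of the section are lifting or washing away. Tuber parenchyma has large, thin-walled cells packed with starch and grips glass poorly, and your islands are only a few cells wide. Random loss would explain why all the glycans vanish together, why the pattern moves between sections and why normalising can't rescue it.

Before using another slide, put the imaged ones under a microscope. Photograph them, remove the matrix gently with ethanol, stain with toluidine blue and compare with the ion images. Bare glass or emptied cells under the holes would point to loss. Inspect an untouched slide too, since the tearing may have happened during cutting, and ask your collaborator about the fixation, embedding and slide coating.

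If tissue is going missing, improve adhesion first. Bake paraffin sections at 60°C for an hour, or dry cryosections thoroughly in a desiccator and fix them in neutral buffered formalin for about 15 minutes. Wash by slow dipping, without agitation. Any hot retrieval step is a prime suspect because starch swells and gelatinises, so shorten it and let the slides cool in the buffer.

If the tissue is intact under the holes, uneven digestion comes next. Leftover wax or embedding medium can cause patchy wetting, so use fresh xylene for wax or gentle water rinses for OCT. Spray the enzyme in light passes, and prewarm the humid chamber so that condensation doesn't drip. Less likely is local suppression by starch-derived sugars, which would show as a strong ladder of peaks 162 Da apart in the holes and calls for extra aqueous rinses. Your standard on glass tests neither problem.

Try the changes on just one slide, photographing it after each step and stopping if tissue disappears. If it still sheds, or the untouched sections are already torn, ask for new ones from fixed, paraffin-embedded tuber on poly-L-lysine-coated slides that suit your instrument.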